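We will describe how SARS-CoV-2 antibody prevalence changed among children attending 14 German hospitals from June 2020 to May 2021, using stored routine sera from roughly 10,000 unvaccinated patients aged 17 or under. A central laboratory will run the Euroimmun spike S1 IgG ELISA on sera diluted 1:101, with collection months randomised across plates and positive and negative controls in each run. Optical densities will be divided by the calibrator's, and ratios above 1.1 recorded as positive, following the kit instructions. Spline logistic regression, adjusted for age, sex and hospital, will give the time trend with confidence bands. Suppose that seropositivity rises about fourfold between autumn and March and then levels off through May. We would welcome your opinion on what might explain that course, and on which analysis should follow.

Let's follow the antibody from infection to our curve. A child takes roughly two to three weeks to make detectable S1 IgG, so a rise through March fits Germany's autumn and winter wave. The flattening needs more thought, because the Alpha wave infected many children in March and April. Those infected around its late April peak would only become positive during our last weeks.

Meanwhile, earlier antibody is declining. If prevalence is around 8% and roughly 3 to 5% of positives fall below threshold monthly, we lose about 0.2 to 0.4 percentage points a month. That would slow a gain of one point a month, but cancelling it would require unexpectedly fast waning.

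Next, the child must attend hospital and be sampled. With about 830 sera monthly, our uncertainty is roughly two points either way, and the spline is least certain at its end. A continued rise of a couple of points could easily look flat.

Once collected, IgG stores well, and randomising months across plates keeps assay drift from becoming a trend. Finally, the 1.1 threshold leaves weak responders behind and admits a few false positives. A steady missed fraction rescales the curve, while steady false positives shrink the fold rise. Neither creates a winter climb, and the cut-off would only explain the plateau if many spring sera collected just beneath it, which is unlikely given children's generally good spike responses.

We would read the rise as real accumulation of second-wave infections. The plateau most likely reflects antibody lag and limited precision, with a little waning, and doesn't show that transmission stopped. Next we should compare the curve, by age group and region, with cumulative notified paediatric cases delayed by two to three weeks, allowing for waning and for expanded school testing in spring. That will show whether the plateau departs from expectation and estimate how many infections went unreported.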